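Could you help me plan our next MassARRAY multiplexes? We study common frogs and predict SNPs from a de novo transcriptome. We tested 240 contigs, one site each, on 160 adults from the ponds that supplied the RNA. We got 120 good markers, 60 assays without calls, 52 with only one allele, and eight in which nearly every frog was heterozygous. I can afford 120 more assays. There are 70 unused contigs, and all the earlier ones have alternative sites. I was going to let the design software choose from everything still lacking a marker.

Give the software your 70 unused contigs and 60 no-call contigs first, and hold back the 52 that showed one allele. The software judges primers and mass spacing, so it cannot tell which predictions have become doubtful.

Finding one allele in 160 local frogs suggests that the alignment contained erroneous reads or a rare haplotype. Other sites on that contig may rest on those very reads, whichever instrument types them. A no-call result is more likely to be a problem at the primer sites or an intron within the amplicon, and relocating the assay can escape it.

Here is how I would proceed.

1. Keep your four outcome groups separate. Put the eight highly heterozygous contigs aside, since values above about 0.9 suggest merged paralogues.
2. Enter the 130 preferred contigs at equal priority, masking the positions of the failed primers.
3. Within each, look for a site with at least three reads of the rarer allele, ideally from several frogs. Ask the same of any genes you choose by hand. The benefit is plausible but unconfirmed, and you will lose some rare variants.
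4. Release the 52 one-allele contigs only if the multiplexes cannot otherwise be filled or a gene is indispensable. Allow about three assays for each marker from them, against two elsewhere.
5. Forecast from your own first round. Success was 180/240, and 120/180 working assays gave usable polymorphism, so the product is one half. Expect around 60 markers from 120 preferred contigs. Any place given to a one-allele contig has about a one-in-three chance.
6. Run a couple of multiplexes first. For each history, calculate the proportion working and the proportion of those that vary, with binomial confidence intervals, then adjust the rest of the order.

Treat these forecasts as provisional, because the evidence is sparse and comes from another platform. If your frogs have short exons or very dense variation, redesigned failures may do worse than I expect.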